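A gel-shift assay measures a kinase's work by separating phosphorylated protein from unmodified protein. But substrate produced in E. coli may carry phosphate beforehand, probably added by the host, and this inflates the kinase's apparent contribution. In general, material chosen for convenience can contribute something that we attribute to our treatment.

**Exercise.**

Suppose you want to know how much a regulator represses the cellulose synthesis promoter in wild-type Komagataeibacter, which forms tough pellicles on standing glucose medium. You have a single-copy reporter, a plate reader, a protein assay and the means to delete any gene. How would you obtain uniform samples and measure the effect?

**Solution.** It is tempting to delete cellulose synthase from both control and regulator mutant. That host would then be the convenient material, and its contribution would be assigned to the regulator. Unlike the starting phosphate, this contribution cannot simply be subtracted, because it may appear only when both mutations are present.

In static Vibrio fischeri, removing a polysaccharide gene makes a regulator appear to repress that polysaccharide's promoter twofold, against almost no effect in intact cells. The cause is unknown, and Komagataeibacter may differ.

Keep the cellulose genes, and solve the sampling problem physically. Grow wild type and regulator mutant standing, homogenise pellicle and liquid together, and normalise reporter activity to total protein if clumps remain. Take the effect size from this pair. If you also build a cellulose-free pair, grow it alongside and compare the ratios as a separate test of genetic interaction.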